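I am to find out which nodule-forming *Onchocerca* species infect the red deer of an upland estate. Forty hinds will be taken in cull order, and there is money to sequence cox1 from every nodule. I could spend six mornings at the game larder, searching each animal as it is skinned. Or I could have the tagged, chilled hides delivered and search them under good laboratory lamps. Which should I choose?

Confusing similar worms would be the usual worry, but sequencing covers that. What bothers me is that delivery gives me one side of a torn boundary, from which I must describe the whole animal. When a specimen is pulled apart, its contents follow whatever they grip most firmly, and one kind may scarcely reach the observer. Zinc-induced bundles of the protein vimentin are plain on an unwashed slide yet hardly appear on electron microscope grids, probably because they stick poorly or wash off.

Here skinning does the sorting. *O. jakutensis* nodules are known to adhere to the hide, while *O. flexuosa* nodules mostly stay in the fascia of the back muscles. From delivered hides I could call *O. flexuosa* rare or absent even if it were common.

So I will go to the larder and inspect both surfaces before trimming. I will search the inner hide, especially the lower back and thighs, then the matching carcass from shoulder blades to sacrum, and its thighs. Every nodule gets labelled by animal, surface and region before sequencing.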